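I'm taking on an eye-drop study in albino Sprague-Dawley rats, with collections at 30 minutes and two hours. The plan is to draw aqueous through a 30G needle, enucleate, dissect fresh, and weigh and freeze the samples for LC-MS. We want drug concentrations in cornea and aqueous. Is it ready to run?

The obvious worry is collapsing the globe while drawing fluid, but we sample before enucleation, which covers that.

What gives me pause is the default to untreated tissue. People often forgo a useful treatment because they underestimate how much signal withstands it. Certain loosely encapsulated bacteria actually stain better after formalin, despite fears for their antibody-binding sites. Likewise, 90 minutes in 10% formalin spares most drug in pigmented rat eyes and helps part the retina from pigment that would inflate its reading.

For me to be missing out, though, fixation would have to solve a separation problem while preserving my analyte. My only solid tissue is cornea, which is easily cut free, and albino cornea can lose a third to a half of its measured drug concentration on fixing. Fresh dissection is the proper method for anterior targets. I'll book the animals and follow the plan.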